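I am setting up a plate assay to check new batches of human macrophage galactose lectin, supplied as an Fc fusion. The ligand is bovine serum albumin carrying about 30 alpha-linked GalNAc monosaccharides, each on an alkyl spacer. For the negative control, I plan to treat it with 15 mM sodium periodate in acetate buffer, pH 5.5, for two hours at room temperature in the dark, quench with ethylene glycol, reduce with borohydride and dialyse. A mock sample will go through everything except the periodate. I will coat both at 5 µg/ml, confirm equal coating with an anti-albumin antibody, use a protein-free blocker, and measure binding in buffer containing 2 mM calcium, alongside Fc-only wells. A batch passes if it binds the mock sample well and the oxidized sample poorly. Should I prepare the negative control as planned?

The lectin holds GalNAc through its 3- and 4-hydroxyls, which coordinate the calcium in the binding site. In your glycoside, these are also the only adjacent free hydroxyls, since carbon 2 carries the acetamido group. Periodate will therefore cut the ring exactly where recognition occurs. The pair is cis and reacts readily, so two hours at 15 mM should leave very little intact at ordinary protein concentrations. With single sugars on alkyl spacers, there is no underlying residue to survive or become exposed.

The cut produces aldehydes, which could crosslink albumin or capture the lectin through its lysines, but borohydride reduces them to alcohols. Your quench also generates formaldehyde as ethylene glycol consumes periodate, so some albumin lysines may become methylated during reduction. That would happen only in the oxidized sample, as would oxidation of residues such as methionine. The mock is therefore not a perfect match at the protein level.

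Could that difference pass a bad batch? Methylated lysines keep their charge, and the lectin's target is the sugar, so the plausible route to a falsely low signal is poorer adsorption to the plate. Your anti-albumin measurement checks that. If the altered albumin became sticky instead, you would see high binding to the negative control, which would not produce a false pass. An inactive batch would still fail for lack of binding to the mock.

Little else in the wells should confuse the comparison. Dialysis removes leftover glycol and borate, the protein-free blocker avoids glycoproteins that could bind the lectin, and 2 mM calcium supports recognition. The Fc portion makes the lectin multivalent, which could help it hold on to a few surviving sugars, but you require poor binding rather than none. Any sticking through Fc itself will appear in the Fc-only wells.

Yes, prepare the control as planned. I am confident that the treatment destroys the feature this lectin recognizes, and your existing controls cover the side effects that could matter for a batch check.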